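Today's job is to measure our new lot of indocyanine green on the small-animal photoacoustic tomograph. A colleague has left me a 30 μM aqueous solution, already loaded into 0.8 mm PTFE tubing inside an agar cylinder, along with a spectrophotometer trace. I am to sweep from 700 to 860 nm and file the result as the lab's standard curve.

I could end up measuring a wall coating. This dye sticks to PTFE and apparently aggregates, leveling its bands and adding perhaps 20 nm to the peak wavelength, though that number is tentative. I'll scan absorbance-matched copper and nickel sulfate in identical neighboring tubes and check whether the dye alone forms a ring. Next I'll multiply the background-subtracted, whole-tube spectra by A_copper/S_copper, copper's absorbance over its signal. If nickel matches its cuvette trace but the dye is ringed and redshifted, I'll withhold the curve and test other tubing.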